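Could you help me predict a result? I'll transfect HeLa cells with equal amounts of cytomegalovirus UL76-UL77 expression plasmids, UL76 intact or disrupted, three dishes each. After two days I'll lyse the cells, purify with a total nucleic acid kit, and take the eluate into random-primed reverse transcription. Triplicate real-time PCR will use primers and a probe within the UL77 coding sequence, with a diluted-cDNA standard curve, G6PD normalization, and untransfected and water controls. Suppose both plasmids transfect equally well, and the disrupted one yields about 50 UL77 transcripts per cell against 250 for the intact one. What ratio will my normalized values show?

My starting point is that 50 against 250 should give 0.2, provided that the PCR counts only cDNA. Routine expression assays get away with that assumption because a cell holds just a few DNA copies of a gene, and because DNase or intron-spanning primers exclude them. Here I see a total nucleic acid extraction, no DNase step, and an amplicon that is identical in the transcript and the plasmid.

So I need to know how much plasmid comes along. One microgram of a plasmid of several kilobases is roughly 10¹¹ molecules, or about 100,000 per cell across a million cells. Even if only 1 to 10% remains in or on the cells after two days, that is roughly 1,000 to 10,000 copies per cell. To preserve a ratio near 0.2, I would need no more than about ten.

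With 1,000 plasmid copies, I get 1,050 divided by 1,250, or 0.84. With 10,000, I get 0.98. Incomplete reverse transcription pushes the ratio still closer to one. The untransfected and water controls contain no plasmid and will look clean, the cDNA dilution curve will look linear, and G6PD cannot correct for an added DNA signal.

I expect your normalized disrupted-to-intact ratio to be close to 1, roughly 0.8 to 1.0, hiding the real fivefold difference. I would treat the eluate thoroughly with DNase, repurify the RNA, and run each sample without reverse transcriptase. Once those reactions trail the complete ones by at least five cycles, the ratio should approach 0.2.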